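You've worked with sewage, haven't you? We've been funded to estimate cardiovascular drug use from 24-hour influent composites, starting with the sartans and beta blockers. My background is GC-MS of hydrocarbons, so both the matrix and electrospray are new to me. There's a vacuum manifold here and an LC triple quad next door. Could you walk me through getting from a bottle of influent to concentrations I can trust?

I haven't handled it myself, but the established route is solid-phase extraction and LC-MS/MS with labelled internal standards. Get one per analyte if possible, because sewage suppresses electrospray signals unpredictably.

1. Collect chilled, flow-proportional composites, record daily flow, and freeze aliquots at minus 20 °C. Treat them as infectious.
2. Spike 50 mL with labelled standards at about 500 ng/L, wait 30 minutes, then filter through glass fibre.
3. Condition a 200 mg HLB cartridge with 5 mL each of methanol and water. Load at neutral pH, around 5 mL/min.
4. Wash with 5 mL water, dry, and elute with 8 mL methanol. If recovery is poor, try acidified samples on MCX, eluting with ammoniated methanol.
5. Evaporate and reconstitute in 1 mL of 20% methanol.
6. Inject 5 µL onto C18 with a water and methanol gradient containing 0.1% formic acid, using positive mode and two transitions per compound.
7. Calibrate over roughly 10 to 10,000 ng/L sample equivalent, diluting anything higher. Include blanks, duplicates and spikes in each batch, aiming for 70 to 130% corrected recovery. A fivefold dilution should give the same calculated concentration.

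Try direct injection of filtered, spiked influent early, as these drugs are often abundant enough to skip extraction. If the sartans are too weak, replacing formic acid with 1 mM ammonium fluoride can raise their positive mode signal roughly tenfold. That may not hold on your source or for beta blockers, so compare a low standard with each additive, flushing between them.

For consumption, multiply concentration by flow and divide by population and excreted fraction.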